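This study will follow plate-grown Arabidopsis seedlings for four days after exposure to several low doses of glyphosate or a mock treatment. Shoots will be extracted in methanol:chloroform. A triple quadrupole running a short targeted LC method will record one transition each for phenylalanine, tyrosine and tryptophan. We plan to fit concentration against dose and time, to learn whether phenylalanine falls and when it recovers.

Low-dose glyphosate raises arogenate variably in Arabidopsis, and unbuffered preparation converts about half of that to phenylalanine. A real decline could therefore be masked.

We will work on ice and spin at 4 °C. Each 175 µL of extract will be partitioned with 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10. We will freeze-dry 250 µL of upper phase and dissolve it in 100 µL of 80% methanol with 1 mM NaOH, keeping conversion to 1–5%.

A transition alone cannot be trusted to identify phenylalanine, because arogenate yields ions after the column that fragment the same way. This second peak is known on an Orbitrap, but its behaviour on our instrument is not established. We will inject both standards, confirm that they separate, move to zwitterionic HILIC if they do not, and integrate at phenylalanine's retention time.

Mock and treated extracts will first be split, with one portion receiving water and no NaOH. If phenylalanine agrees, either preparation will serve. If water gives more while tyrosine and tryptophan match, all curves will use alkaline preparations.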